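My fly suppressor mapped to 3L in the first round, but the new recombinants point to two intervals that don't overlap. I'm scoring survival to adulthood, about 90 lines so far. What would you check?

My first bet is a few misclassified lines, since survival is noisy and one wrong call can move a boundary. Identify the recombinants that force the conflict, then check these in order:

- Retest their survival blind, with three or more vials at equal density and both parental controls alongside. Score at least 100 to 200 progeny per line, expressing survival relative to balancer siblings, because escapers and crowding can mislead in either direction.
- Regenotype the same lines from fresh flies, and verify marker order. A swapped stock or bad marker often appears as a tight double crossover.
- Look for a second locus. Two contributing regions should give intermediate survival or rescue only together. A linked lethal can instead hide suppression, especially if you score homozygotes, so retest over an independent chromosome carrying the original mutation where needed.
- Check whether the conflicting lines share an X, second chromosome or balancer source. If so, cross them into a common background.

Meanwhile, plot survival as a proportion against each marker for all 90 lines. One peak with a few outliers suggests errors, while two reproducible peaks justify testing each interval alone and together.

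If the conflict survives, sequence the suppressor and parental stocks for candidates and rearrangements. Deficiencies across both intervals can also help if suppression reflects loss of function.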